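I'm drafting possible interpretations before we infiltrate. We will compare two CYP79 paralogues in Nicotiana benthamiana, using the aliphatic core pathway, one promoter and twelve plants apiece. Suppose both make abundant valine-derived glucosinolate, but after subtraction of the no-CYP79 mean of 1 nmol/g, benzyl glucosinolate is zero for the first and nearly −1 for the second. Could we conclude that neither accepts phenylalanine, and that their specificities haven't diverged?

Reply: Think about what a negative amount would mean. Nothing makes less than none, so a reliably negative result says that the treatment has reduced what you were counting as background. Once that is possible, a zero may be a loss and a gain cancelling.

Your second paralogue would be eliminating the host's benzyl glucosinolate, as CYP79D2 can. Competition is a reasonable guess at the cause, but no more. If the first paralogue is similarly active, it may eliminate the host's share too, and then replace it with 1 nmol/g of its own. You would be declaring the enzymes alike on the very result that hints at a difference. Alternatively, the first may simply suppress less, and too little is known to dismiss that.

The no-CYP79 background can't be assumed to carry over into either treatment, so report what you actually measure: about 1 nmol/g for the first enzyme and little or none for the second, with the detection limit. Put two controls beside those values, no CYP79 and CYP79D2, using the same downstream genes and dose of each strain. Describe phenylalanine use by the first paralogue as suggested, then test it by giving microsomes phenylalanine alone and measuring the oxime. Repeat the leaf comparison with the aromatic core pathway as well, because each profile reflects the partner genes along with the CYP79.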